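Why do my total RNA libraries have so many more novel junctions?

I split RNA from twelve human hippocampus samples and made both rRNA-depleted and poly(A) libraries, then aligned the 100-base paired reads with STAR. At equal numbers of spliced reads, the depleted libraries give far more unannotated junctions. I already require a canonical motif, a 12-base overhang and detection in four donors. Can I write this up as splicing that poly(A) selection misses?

Not yet. Depleted libraries contain abundant intronic RNA, full of repeats. When an unspliced repeat read mismatches the reference, STAR may score it better by splitting it between two nearby copies, inventing an intron. In brain, expect this to affect several percent of spliced alignments after depletion, against roughly one percent after poly(A) selection. Your filters miss it because repeats can supply motifs and long overhangs, and every donor carries them.

Run EASTR on each BAM file. It aligns 100-base windows centered on the two splice sites, then maps the central 30 bases of each matching segment to the genome, along with a hybrid of the 15 exonic bases from each side. When similarity spans both sites in register, it flags the junction if both segments map repeatedly or the hybrid maps contiguously. Other matches face stricter criteria.

Remove the supporting alignments, report the flagged fraction for each preparation, and recount distinct junctions. Only the remaining excess deserves a biological explanation, and even those junctions are unproven until validated.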